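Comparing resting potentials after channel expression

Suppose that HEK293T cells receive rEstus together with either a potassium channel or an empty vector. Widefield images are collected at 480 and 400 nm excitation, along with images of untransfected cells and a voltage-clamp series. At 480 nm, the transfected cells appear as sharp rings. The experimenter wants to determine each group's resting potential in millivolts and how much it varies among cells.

Averaging whole cells would risk voltages that are too positive and spuriously variable. Interiors that look dark at 480 nm can contain voltage-insensitive sensor that shines at 400 nm, and a tenth more F400 can mean roughly 10 mV of error. Untransfected cells lack sensor, so subtracting their autofluorescence cannot fix this.

Instead, trace each narrow rim at 480 nm, then delete stretches touching internal spots at 400 nm. Calculate background-subtracted F480/F400 from identical remaining pixels in both channels. Convert it to voltage using clamped cells selected the same way.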